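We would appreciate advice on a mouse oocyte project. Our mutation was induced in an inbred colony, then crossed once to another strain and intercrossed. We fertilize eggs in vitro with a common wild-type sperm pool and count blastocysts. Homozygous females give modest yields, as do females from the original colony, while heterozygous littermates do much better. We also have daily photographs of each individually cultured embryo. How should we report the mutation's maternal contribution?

Your two control groups disagree, even though the original colony lacks the mutation. That suggests a background defect which the outcross may have covered. The colony could therefore hide your effect and the littermates could inflate it. Retain both, and avoid subtracting the colony's losses as a constant.

Use the photographs to assign ordered stages at two matched times after insemination. Regress stage on maternal genotype and time with an ordinal logistic model, accounting for donor and repeated embryo measurements. Check the three pairwise P values in ascending order against 0.0167, 0.025 and 0.05, stopping when one fails.

Now let the controls show you where the colony loses embryos, since I cannot predict that for your mice. If it is before first cleavage, remove uncleaved eggs from all three groups and rerun the model. Publish both analyses and each group's exclusion rate.

You have support for a maternal contribution if the control gap closes while homozygotes still differ from each control. If homozygotes track the colony, background could explain everything. Separating defects at the same stage would need further outcrossing or a rescue transgene.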